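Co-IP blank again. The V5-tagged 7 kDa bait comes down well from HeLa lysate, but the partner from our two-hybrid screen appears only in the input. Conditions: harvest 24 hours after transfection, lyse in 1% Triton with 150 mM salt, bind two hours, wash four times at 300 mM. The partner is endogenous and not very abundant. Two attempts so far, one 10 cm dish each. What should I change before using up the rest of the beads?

My best bet is that the 300 mM washes and 1% Triton are stripping a weak interaction, with too little partner present to survive the losses. I'd change these together:

- Lyse in 0.3% NP-40, 150 mM NaCl and 10% glycerol with protease and phosphatase inhibitors. Bind for one hour at 4 °C, then do three quick washes at 150 mM with 0.1% NP-40.
- Pool three or four dishes in about 1 mL with your usual bead volume, which supplies more partner without costing beads. Check that the milder buffer still extracts it.
- Elute in 25 µL of sample buffer and load 90% for the partner, beside 1% input and a matched empty-vector IP.

If beads allow, add a sample crosslinked before lysis with 1 mM fresh DSP in PBS for 30 minutes at room temperature. Quench with 20 mM Tris and elute with reducing agent. A band only in this sample, and absent from a crosslinked control, suggests a labile complex.

If it stays blank, the tag or bound antibody may cover the binding surface on such a small bait. Move V5 to the other end, or co-express tagged partner and pull on that, which spares your V5 beads. If both fail, try proximity labeling before calling the hit a two-hybrid false positive.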